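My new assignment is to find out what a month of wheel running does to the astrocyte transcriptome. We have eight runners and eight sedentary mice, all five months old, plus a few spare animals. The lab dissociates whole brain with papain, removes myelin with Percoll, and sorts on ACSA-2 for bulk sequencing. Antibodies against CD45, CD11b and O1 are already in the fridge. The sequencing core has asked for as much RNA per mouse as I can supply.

The choice that matters most is how far down the ACSA-2 axis I collect. Going down to the fluorescence-minus-one boundary would maximize yield, but it would include an intermediate population carrying both neuronal and endothelial RNA. It is tempting to assume that digestion disposes of adult neurons. However, debris without a nucleus can stay DAPI-negative and still be sequenced.

1. I'll select live singlets and reject CD45, CD11b and O1 positives. Myeloid cells can capture antibody on Fc receptors and oligodendrocytes stain weakly, so these exclusions are needed, although none addresses neurons or vessels.

2. I'll draw one gate around ACSA-2-high events and another around intermediate events. Their forward and side scatter patterns differ, which will help me settle the dividing line.

3. From the spare mice, I'll save unsorted suspension, a high-only sort and a combined sort. I'll run qPCR for Aqp4, Snap25 and Pecam1, and move the line upward if either contaminant persists. The supporting evidence is a limited set of markers, so I need my own measure of the effect.

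4. I'll collect high cells alone from every runner and control, holding the criteria constant and saving the cytometry files. If RNA is scarce, I'll request a low-input library kit.

5. After sequencing, I'll compare log2(TPM + 1), where TPM is transcripts per million. Aldh1l1, Slc1a2 and Aqp4 should be abundant. I expect very little Snap25, Syt1, Tubb3, Dcx or Reln from neurons, and very little Pecam1 or Tie1 from endothelium, even without a CD31 antibody. Mog, Pdgfra and Pdgfrb will cover oligodendrocytes, their precursors and pericytes.

6. I'll check whether running shifts the bright peak itself, because a strict gate could then drop different shares of real astrocytes from each group. My conclusions will be stated for ACSA-2-high astrocytes.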